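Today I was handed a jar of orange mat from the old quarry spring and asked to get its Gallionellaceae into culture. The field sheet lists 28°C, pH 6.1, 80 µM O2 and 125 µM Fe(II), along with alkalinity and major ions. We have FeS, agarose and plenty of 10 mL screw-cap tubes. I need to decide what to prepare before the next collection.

I should start with where the cells will end up. In soft agarose they would band at around 10–30 µM O2 with very little Fe(II), which is nothing like this spring. In liquid they will ride their oxides to the bottom, and if that is all FeS they will have next to no oxygen. So I want liquid, with a clean shelf beside the iron source.

I'll mix the medium to the sheet's Na, K, Mg and Ca and see that conductivity agrees. It also needs ammonium at 0.2 mM, phosphate at 0.3 mM, vitamins and trace metals. Bicarbonate and CO2 go in after the autoclave to reproduce pH and alkalinity.

My base will be 1.5 mL of sterile medium with 0.5% agarose, left for half an hour. For the plug, I'll autoclave half FeS suspension and half medium with 1.3% agarose, pipette 0.6 mL down one side at 45°, and keep it tilted until firm. Leaving some base showing is the part I must get right. Then I add 4 mL of liquid medium.

Should I lower the headspace oxygen to the field level? No, because it falls with depth and the shelf would probably starve. I'll use air.

I can't assume my tubes hit the target, so uninoculated ones get two weeks of microelectrode O2 readings and colorimetric Fe(II) assays right at the shelf. If they miss, I'll change the plug size or liquid height.

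With fresh mat, I'll add 100 µL per tube at 10^-4 through 10^-6 and allow 14 days in the dark at 28°C. Shelf precipitates go to qPCR for Gallionellaceae relative to all bacterial 16S copies, which I mustn't report as a cell percentage. The best tube gets three or four dilution series to 10^-7 and a purity check.

The settling explanation is inferred from chemistry, and the design rests largely on one spring. I'll freeze some mat now so I can see whether I have grown its main lineage.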